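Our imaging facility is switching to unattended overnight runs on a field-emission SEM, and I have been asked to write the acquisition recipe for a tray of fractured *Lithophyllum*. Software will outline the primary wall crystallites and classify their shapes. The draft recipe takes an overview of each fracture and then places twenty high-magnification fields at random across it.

Random fields will land mostly in perithallus, where primary crystallites often look granular, so the software could consistently misclassify specimens that have rhomboidal plates. I will instead mark the hypothallus on each overview, either at the base or overgrowing an old conceptacle, because the plates are regular there. Fields will go on boundaries between those filaments, and only face-on views of the outermost wall layer will be classified. Since the evidence is slight and other labs' experience is mixed, I will first check the recipe on a sequenced specimen, tissue by tissue.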